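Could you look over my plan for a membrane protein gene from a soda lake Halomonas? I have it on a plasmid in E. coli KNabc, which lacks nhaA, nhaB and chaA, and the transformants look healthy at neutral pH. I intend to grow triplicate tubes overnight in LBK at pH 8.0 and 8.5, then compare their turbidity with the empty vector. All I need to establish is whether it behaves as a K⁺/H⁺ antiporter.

Take the KCl out of your broth and run the test at pH 8.0. The 87 mM KCl in LBK lets KNabc grow there unaided, leaving you only a difference of degree. At pH 8.5 the vector fails, but cells with a working antiporter may fail alongside it.

For one litre, dissolve 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, and titrate with Tris base. Keep out NaCl, KOH and NaOH as well. The nutrients contain enough potassium for rescue.

Grow starters without added KCl at pH 7.0 to an OD600 of 1.0, dilute them 1:100, and measure after 24 hours at 37 °C. Overnight may be too short.

Include a known K⁺/H⁺ antiporter and one that carries only Na⁺ and Li⁺. Everything should grow at pH 7.0, but among the controls only the potassium transporter should grow at 8.0. That check matters because the evidence for these conditions is limited.

If your clone grows, confirm transport in everted vesicles. If it fails, retest with 87 mM KCl in case its affinity is low.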